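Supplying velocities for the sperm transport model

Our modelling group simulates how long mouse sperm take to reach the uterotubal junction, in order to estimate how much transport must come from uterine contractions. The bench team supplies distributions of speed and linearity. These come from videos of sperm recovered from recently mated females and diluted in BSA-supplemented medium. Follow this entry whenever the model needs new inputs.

1. Avoid bare glass. Even in BSA, most fresh ejaculated sperm adhere by the head while still beating. Their tracks understate progress, so the model would credit too much to contractions.
2. Dip warm, clean slides and coverslips in molten agarose (0.5–1% in water), then drain and dry. Both need the film because either can trap cells.
3. Join them, films inward, over 100 µm spacers. Add 37°C medium to rehydrate the agarose, and drain the surplus.
4. Above all, verify the coating, which is not guaranteed to work. Run one fresh ejaculated sample on treated and untreated glass, counting both temporary and permanent tethering. Epididymal sperm would pass on either surface.
5. Require about 10% tethering or less and preserved flagellar activity, so that free cells represent the sample. After a failure, check coverage or switch to poly-HEMA.
6. Record at one short, standard time after mating and recovery, because adhesiveness drifts.
7. Export attachment-free tracks with each male's tethered percentage, so the modellers know what was omitted.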